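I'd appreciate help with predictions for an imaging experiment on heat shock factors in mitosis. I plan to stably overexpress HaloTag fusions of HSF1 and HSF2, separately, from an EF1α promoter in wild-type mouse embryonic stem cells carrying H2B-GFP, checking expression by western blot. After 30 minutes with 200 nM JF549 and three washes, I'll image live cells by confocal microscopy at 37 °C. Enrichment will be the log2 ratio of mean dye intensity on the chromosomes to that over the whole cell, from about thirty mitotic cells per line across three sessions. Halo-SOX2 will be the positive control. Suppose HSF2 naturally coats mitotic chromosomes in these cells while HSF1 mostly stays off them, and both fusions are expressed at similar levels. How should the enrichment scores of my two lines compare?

Because these are wild-type cells, untagged HSF1 and HSF2 will be present alongside your fusions, and in principle they could occupy chromosomal sites and keep the tagged proteins off. For that to hide HSF2 binding, the sites would have to be scarce enough to saturate, and the native protein would have to take most of them.

Neither is likely. Coating that is visible across whole mitotic chromosomes mainly reflects brief, largely nonspecific contacts with a vast amount of chromatin, which offers far more sites than a transcription factor can fill. A functional fusion also competes on about equal terms with its native counterpart, and expression from EF1α will probably make it the more abundant form. Endogenous protein should therefore have little effect on the fraction of each fusion that is bound, and it should not erase or reverse the difference between them.

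**The HSF2 line should score clearly higher than the HSF1 line.** Halo-HSF2 should overlap the H2B-GFP signal and give a positive log2 ratio, as Halo-SOX2 should. Halo-HSF1 should score around zero if it is evenly distributed, or below zero if the chromosomes appear as a dark region against the cytoplasm. For scale, chromosomes 1.5 times as bright as the whole-cell mean give about +0.6, while chromosomes at 0.8 times the mean give about −0.3. The actual values, and whether HSF2 reaches the SOX2 level, cannot be predicted from your premise.

The ratio normalises for each cell's overall brightness, and the shared tag, dye and similar expression make the two lines directly comparable. Imaging live also avoids the apparent loss of factors from mitotic chromosomes that formaldehyde fixation can cause. About thirty cells per line should be enough to resolve a difference between coating and staying mostly off, and I would expect the same ordering in all three sessions.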